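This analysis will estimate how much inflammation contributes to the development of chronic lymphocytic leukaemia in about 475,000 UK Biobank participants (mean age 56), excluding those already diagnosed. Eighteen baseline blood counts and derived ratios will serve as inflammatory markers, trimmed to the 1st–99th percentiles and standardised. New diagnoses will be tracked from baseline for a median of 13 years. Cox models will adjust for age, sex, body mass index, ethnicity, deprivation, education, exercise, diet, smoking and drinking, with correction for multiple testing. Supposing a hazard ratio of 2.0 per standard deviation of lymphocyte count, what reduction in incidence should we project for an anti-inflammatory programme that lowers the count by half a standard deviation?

Read causally, the hazard ratio would imply about 29% lower incidence, since 2 raised to the power −0.5 is 0.71. However, this leukaemia is itself an accumulation of lymphocytes, and its precursor, monoclonal B-cell lymphocytosis, can raise the count for a decade or more before diagnosis. Excluding diagnosed patients and trimming extremes will leave many such people in the cohort, so existing clones could readily produce the whole association. We will examine estimates by time to diagnosis, although even late persistence would not establish causation. Lowering normal lymphocyte numbers need not affect a clone. We will therefore read the result as a marker of early disease and project no reduction in incidence from it.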